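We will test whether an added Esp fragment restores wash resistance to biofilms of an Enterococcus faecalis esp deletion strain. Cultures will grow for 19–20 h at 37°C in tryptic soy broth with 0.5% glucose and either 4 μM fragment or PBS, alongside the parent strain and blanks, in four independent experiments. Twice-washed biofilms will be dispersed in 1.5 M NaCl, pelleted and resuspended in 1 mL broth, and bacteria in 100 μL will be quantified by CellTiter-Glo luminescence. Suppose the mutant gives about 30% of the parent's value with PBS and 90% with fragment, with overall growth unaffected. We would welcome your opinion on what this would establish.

The readout is ATP, measured with a reagent designed for mammalian cells, so it is an indirect count of thick-walled enterococci. Incomplete lysis, differing ATP per cell or saturation could each make luminescence depart from the number of bacteria retained. What matters is whether any of these could produce a threefold difference between the mutant with and without fragment.

That is unlikely here. The key comparison uses one strain, grown for the same time in the same medium, with overall growth unaffected. Every sample is then dispersed, pelleted and resuspended in the same broth, which removes most free fragment and extracellular ATP and gives the cells a common environment before measurement. Incomplete lysis of a similar fraction of cells cancels in the ratio. To mimic rescue, the fragment would have to roughly triple the ATP recovered per cell after all that handling, and happen to bring it close to the parent's value. Nothing described suggests this. Saturation would compress the higher readings, so it could blur the gap between 90% and 100% but would not create the rise from 30%.

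The controls suit the question. The parent defines normal retention, the PBS-treated mutant defines the defect, and blanks give the background. Unchanged growth argues against the fragment simply producing more bacteria, and four independent experiments should resolve a difference this large if they agree reasonably well.

The result would establish that adding 4 μM fragment during growth restores wash-resistant biofilm in the esp deletion strain to near the parental level, recovering about six-sevenths of the deficit. The fragment, supplied from outside the cell, is therefore sufficient to replace most of Esp's contribution to retention under these conditions.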